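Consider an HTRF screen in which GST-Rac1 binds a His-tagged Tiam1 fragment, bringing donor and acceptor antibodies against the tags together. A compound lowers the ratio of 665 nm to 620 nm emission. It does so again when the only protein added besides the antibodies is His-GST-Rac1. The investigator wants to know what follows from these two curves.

Write the signal roughly as S = D × P, where D represents detection efficiency and P represents tag proximity. Interference lowers D. Binding to Rac1 could lower P, perhaps by rearranging GST-linked dimers, although this is unproven. Both assays contain Rac1, so neither separates these causes.

Removing Rac1 does separate them. Therefore, keep the compound and test His-GST at the dual-tagged protein's concentration, with identical antibodies and buffer. Comparable inhibition means rejection. A flat curve implicates Rac1, possibly through mere aggregation, so next measure direct binding to GST-free Rac1.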